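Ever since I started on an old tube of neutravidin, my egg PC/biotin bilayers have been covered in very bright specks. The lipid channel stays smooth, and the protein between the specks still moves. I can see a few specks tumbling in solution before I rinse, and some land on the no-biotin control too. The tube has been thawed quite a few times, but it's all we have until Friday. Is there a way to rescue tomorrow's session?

Yes, a hard spin will probably rescue it. Those specks are almost certainly neutravidin aggregates from repeated thawing, and your bilayer sounds healthy.

Just before use, spin at 16,000–20,000 g for 15–20 minutes at 4°C and take only the upper two thirds. Check a diluted drop on the microscope. If specks remain, use a low-binding 0.1 µm spin filter, or 100,000 g for 20–30 minutes if you have an ultracentrifuge.

You'll lose some protein, so recheck the concentration or incubate a little longer, then rinse well without exposing the bilayer to air. Mask any stragglers in the analysis.

Keep the tube in the fridge tonight if it's already thawed, and split Friday's stock into single-use aliquots.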